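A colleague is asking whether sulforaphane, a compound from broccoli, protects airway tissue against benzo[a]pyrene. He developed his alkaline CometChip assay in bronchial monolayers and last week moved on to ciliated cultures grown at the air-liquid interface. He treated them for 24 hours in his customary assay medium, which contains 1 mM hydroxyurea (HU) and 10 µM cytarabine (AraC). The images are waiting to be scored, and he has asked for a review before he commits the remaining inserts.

Most people would carry the monolayer medium over, just as he did. However, that much HU and AraC raises DNA damage in differentiated vehicle controls. The gap between vehicle and benzo[a]pyrene narrows, and any protection has to be measured within that gap. He still needs some inhibitor to hold excision repair intermediates open as breaks, so I recommend restarting around 0.25 mM HU and 2.5 µM AraC.

First, he should pilot 0, 0.125, 0.25, 0.5 and 1 mM HU at a 100:1 molar ratio to AraC, supplied basally for all 24 hours. Each level gets both vehicle and benzo[a]pyrene inserts. The suggested reduction has only one laboratory's work behind it, so this check matters.

After washing away mucus, he should apply about 0.57 µg/cm² apically in buffered saline with 0.5% DMSO. On a 0.33 cm² insert, that is 25 µL of 30 µM benzo[a]pyrene.

At harvest, he should scrape the cells and digest them for 10 minutes at 37°C in 0.025% trypsin with 0.75 mg/mL collagenase. He then adds trypsin inhibitor, disperses, dilutes and loads 40 µm microwells, minimizing time at room temperature.

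Following the alkaline run, he should score median percent tail DNA per insert. A suitable pair reveals benzo[a]pyrene damage, is not itself cytotoxic and leaves controls near 20%, with 30% as the outer limit.

Next comes a series of roughly 0.04–1.14 µg/cm², with and without inhibitors, each arm against its own vehicle. He should confirm CYP1A1 induction and check apical lactate dehydrogenase release and barrier resistance, since the top dose can be toxic with inhibitors. Ethyl methanesulfonate should be positive in both arms and cannot verify trapping.

He can then test sulforaphane against a clearly positive, nontoxic dose. An inhibitor-dependent signal will support excision repair, although it will not identify the adduct.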